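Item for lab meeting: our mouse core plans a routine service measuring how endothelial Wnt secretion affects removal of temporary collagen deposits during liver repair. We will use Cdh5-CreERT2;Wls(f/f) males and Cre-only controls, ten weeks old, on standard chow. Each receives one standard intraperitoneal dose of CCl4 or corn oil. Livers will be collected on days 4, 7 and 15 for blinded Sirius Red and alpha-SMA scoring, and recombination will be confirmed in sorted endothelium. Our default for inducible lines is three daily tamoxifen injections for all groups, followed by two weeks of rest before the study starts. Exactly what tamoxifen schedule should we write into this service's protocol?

I need Wls gone while collagen is being removed, and I need both genotypes to start with comparable deposits. Three daily injections usually give useful recombination with this driver, and the sorted endothelium will reveal any shortfall. Tamoxifen and Cre activity can affect the liver, but the Cre-only controls share both.

What happens during the two weeks of rest, though? Wnts from central vein and nearby sinusoidal endothelium maintain beta-catenin signalling in pericentral hepatocytes, which sustains CYP2E1 expression. CYP2E1 is the main enzyme that converts CCl4 into its damaging radical. If I delete Wls two weeks ahead, the mutants will probably activate less CCl4, suffer less necrosis and deposit less collagen. Lower Sirius Red on day 7 could then look like faster removal when there was simply less to remove. Neither blinding nor confirming recombination would prevent that, and normalizing to day 4 won't rescue a lesion that barely formed.

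Shortening the rest would leave me dosing CCl4 while CYP2E1 was falling. Inducing afterwards avoids this, because bioactivation is largely over within a day, whereas collagen accumulates over the next several. Starting at 24 hours should give substantial deletion by about day 4, ahead of most removal. That timing is an estimate, since existing Wls protein must also decay, so an early effect could be understated. Tamoxifen will now be present in an injured liver, but equally in both genotypes. Deletion could also affect late hepatocyte proliferation or collagen deposition, which the day 4 harvest will help me judge.

The default carries a serious risk of measuring unequal injury, so I'll write in tamoxifen at 75 mg/kg intraperitoneally at 24, 48 and 72 hours after CCl4 or corn oil, for all groups, with no pretreatment. I'll add serum ALT just before the first injection to confirm matched injury, and run the planned recombination check on day 4 in the first cohort.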